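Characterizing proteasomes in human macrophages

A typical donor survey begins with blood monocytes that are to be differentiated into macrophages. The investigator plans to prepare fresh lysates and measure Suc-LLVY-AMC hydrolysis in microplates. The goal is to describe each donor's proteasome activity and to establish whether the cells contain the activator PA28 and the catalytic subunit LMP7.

These goals require separate measurements. Use hydrolysis to describe activity, and immunoblot each lysate for PA28 and LMP7 to establish their presence.

A protein can influence an enzyme without being necessary for a normal assay reading. PA28 greatly accelerates cleavage by isolated cores, yet gradient fractions from mouse marrow macrophages retain nearly full activity when it is constitutively absent. Whether human cells or fresh lysates conceal its loss in the same way remains an open question.

LMP7 deficiency reduces activity on those mouse gradients, but laboratories do not agree on its effect, and other preparations show comparable or far greater cleavage. Purified human immunoproteasomes and standard cores can also have similar baseline rates.

Before drawing conclusions about composition from rates, prepare unedited, PA28α/β-knockout and LMP7-knockout human macrophages that match the samples as closely as possible. Verify them by immunoblot and assay equal protein from several independent cultures. Adopt hydrolysis as a screen, followed by blot confirmation, only where a knockout shifts it reproducibly up or down. If the controls overlap or cannot be obtained, classify donors by immunoblot.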